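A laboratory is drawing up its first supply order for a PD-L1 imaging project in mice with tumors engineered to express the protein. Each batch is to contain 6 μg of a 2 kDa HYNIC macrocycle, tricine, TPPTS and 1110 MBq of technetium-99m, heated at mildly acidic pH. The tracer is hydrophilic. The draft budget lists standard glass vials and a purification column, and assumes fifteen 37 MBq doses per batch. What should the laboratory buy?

The order depends chiefly on how much activity can be taken out of each vial. Near 5 μg of peptide, standard glass can retain more than 80%, even when labeling is almost complete and log D is well below zero. The wall likely offers a finite number of adsorption sites that take a large fraction of a small load. Chromatography characterizes only the solution, so a batch budgeted for fifteen doses could provide fewer than six, before any decay.

A small initial purchase allows the laboratory to settle the matter.

1. Label 6 and 18 μg of peptide in standard and silanized vials, running each combination twice at the working volume and temperature. This takes 96 μg and four vials of each kind.
2. Record each starting activity and its time. After labeling, withdraw the solution and count it and the emptied vial separately.
3. Calculate recovery as decay-corrected withdrawn activity divided by starting activity. To correct a technetium-99m reading taken t hours later, multiply it by 2^(t/6).
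4. Where recovery is poor, turn first to silanized glass with a little more peptide, which may improve it. A starting recipe is 15 μg for 740–1110 MBq, checked by the same counts.
5. Calculate nmol as 1000 × μg / molecular weight in daltons, and divide MBq by nmol to obtain GBq/μmol. At 1110 MBq, masses of 6, 15 and 18 μg give 370, 148 and 123 GBq/μmol.

The modest addition suits this tracer and model, in which tumor uptake is greatest at around 100–300 GBq/μmol. Uptake falls by about half when HPLC removes the unlabeled peptide, which presumably occupies binding sites elsewhere in the body. It falls similarly at 1.5–15 GBq/μmol, where surplus peptide competes within the tumor.

The laboratory should therefore buy no column for carrier removal. It should place its bulk order after the counts, choosing the vial and lowest peptide mass that give good recovery at 100–300 GBq/μmol.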